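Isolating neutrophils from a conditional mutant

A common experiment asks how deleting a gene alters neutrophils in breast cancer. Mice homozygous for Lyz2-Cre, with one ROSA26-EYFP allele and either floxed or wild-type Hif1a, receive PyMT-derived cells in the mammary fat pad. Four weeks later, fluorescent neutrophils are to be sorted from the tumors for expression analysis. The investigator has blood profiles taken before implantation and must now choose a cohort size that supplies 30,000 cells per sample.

Measure labeling in the tumor itself, in both genotypes at four weeks, before fixing the cohort size. Define populations by surface markers and score EYFP against a tumor-bearing control lacking Cre. Preimplantation blood can exaggerate neutrophil yield three- to fourfold, even in Cre homozygotes.

Until then, assume that a fifth of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells are labeled. These values derive from one model and reporter and are not seen consistently across laboratories, so the pilot takes precedence. Include blood and lung. Lung neutrophils should label better, and nearly universal alveolar macrophage labeling confirms a working system.

Mice per sample equals 30,000 ÷ (live neutrophils per tumor × labeled fraction × sort recovery), rounded up.

Test recombination of the reporter and Hif1a separately in positive and negative cells, because loci recombine at different rates. Compare reporter-positive cells between genotypes with equal Cre and reporter dosage. If poorly labeled neutrophils change in number, test for an indirect macrophage effect by depletion or adoptive transfer.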